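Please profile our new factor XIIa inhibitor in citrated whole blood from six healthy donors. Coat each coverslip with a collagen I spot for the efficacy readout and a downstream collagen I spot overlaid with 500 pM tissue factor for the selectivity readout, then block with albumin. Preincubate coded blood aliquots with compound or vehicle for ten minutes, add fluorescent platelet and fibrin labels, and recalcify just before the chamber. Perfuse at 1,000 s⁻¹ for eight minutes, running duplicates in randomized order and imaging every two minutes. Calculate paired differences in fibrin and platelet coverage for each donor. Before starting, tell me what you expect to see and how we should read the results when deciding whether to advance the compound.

Before assigning each spot a role, I would ask where there will be enough factor XIIa-dependent fibrin to inhibit. Collagen alone may barely clot in eight minutes at this shear, so a good compound could look inactive there.

Textbook reasoning suggests that tissue factor bypasses factor XIIa, and only experimental findings, so far limited, indicate otherwise. Fibrin on collagen with tissue factor often still depends partly on factor XIIa, and blocking it tends to cause the larger absolute loss on that surface. A fall there therefore does not by itself indicate off-target activity. Not every laboratory sees this, so our own coating needs checking.

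Please collect one extra aliquot per donor into corn trypsin inhibitor at 40 µg/mL, and use the tissue factor spot as the main efficacy measure. Calculate vehicle minus treated coverage, with baselines shown. Advance the compound if its reductions consistently resemble the reference, without penalizing a nearly blank collagen spot. Should the reference have no effect, retitrate the tissue factor before deciding.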